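Count the CD4-positive lymphocytes in a rat spleen, call them T cells, and you will have too many. The rule comes from mice, whose B cells lack that surface protein. In rats, most B cells of the spleen's marginal zone carry it too.

Something similar happens when mouse innate lymphoid cells are counted with a Rorc reporter. T cells also carry the reporter, and those displaying little of their receptor escape the step meant to exclude them. Another marker, CD5, exposes them. In both cases, a label takes in more than its name suggests, and one population inherits another's properties.

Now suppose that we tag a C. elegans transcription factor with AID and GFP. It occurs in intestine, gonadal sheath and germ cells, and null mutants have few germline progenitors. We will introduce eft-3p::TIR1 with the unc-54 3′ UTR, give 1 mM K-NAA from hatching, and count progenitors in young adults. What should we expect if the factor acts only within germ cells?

You may predict normal counts, since this driver is called somatic. But "somatic" is a label just as "T cell marker" is, and any cell with enough TIR1 can lose the target. Germ cells could be our overlooked B cells. Counts might then fall, and we would wrongly announce control from another tissue.

This driver can indeed strongly deplete a germline protein under such treatment, probably because germ cells make a little TIR1. Results vary among laboratories, so you must check. Unlike a cell counter, you can't discard the intruders afterwards, so you also need narrower depletions. Measure GFP in three distal germline regions, subtract the background of untagged worms, and compare with tagged worms lacking TIR1. Then deplete separately with germline sun-1p, intestinal ges-1p and sheath lim-7p. Claim somatic control only when counts fall with germline protein measurably preserved.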